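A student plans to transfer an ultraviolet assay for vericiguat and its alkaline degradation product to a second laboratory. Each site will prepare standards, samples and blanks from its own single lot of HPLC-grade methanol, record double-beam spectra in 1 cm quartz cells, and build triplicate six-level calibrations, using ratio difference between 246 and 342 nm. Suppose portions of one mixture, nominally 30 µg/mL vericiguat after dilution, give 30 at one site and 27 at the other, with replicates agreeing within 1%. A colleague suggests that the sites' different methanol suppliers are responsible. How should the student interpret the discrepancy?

I can imagine methanol lots absorbing differently at 246 nm, but each site uses one lot throughout. The blank removes that background, and local calibration absorbs any solvent effect on absorptivity. To produce a 10% gap, the methanol would have to affect samples substantially differently from standards, which is implausible for HPLC-grade solvent.

What else separates the mixture from a vericiguat standard? It contains degradant, which cancels only if its spectrum has the same shape as the divisor. Incomplete degradation or different neutralization of the divisor material could spoil that, especially if its absorbance is weak at either wavelength. Whether this could reach 10% depends on the degradant load. Standards also come from a separate stock, and one about 11% stronger than labelled would turn 30 into 27 with excellent precision and linearity.

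I would read this as a systematic difference between sites that the methanol supplier is very unlikely to explain. Matching the nominal value doesn't establish which site is right. I'd check stock preparation and sample dilution, then exchange a pure vericiguat standard and a known mixture. Disagreement on both points to calibration, while disagreement on only the mixture points to the divisor or spectral processing.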